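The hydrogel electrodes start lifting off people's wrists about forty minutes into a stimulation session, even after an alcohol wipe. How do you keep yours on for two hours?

For two hours, hold them on with a wrap, because hydrogel alone is a weak adhesive on a moving wrist. Wash with plain soap and water, rinse and dry completely. Press each electrode on for 20 to 30 seconds, then cover it with two turns of cohesive bandage, loose enough to admit a finger. Tape a slack loop of lead to the forearm.

How they lift tells you what else to change:

- Peeling from the lead or crease side means movement, the likeliest cause. Support the forearm and, if your target allows, place them 2 to 3 cm above the crease.
- Swollen, slippery gel means sweat. Cool the room, let people settle for ten minutes, and avoid waterproof coverings.
- Dry or linty gel means worn electrodes. Use fresh ones each session and reseal the pouch.
- Gel sitting on hair needs the site clipped. Avoid shaving, since nicks sting under current.

Try a two-hour wear test without current, wrapping only one wrist. If the wrapped ones still shift, use nonwoven retention tape such as Hypafix, extending 2 cm beyond each edge, with barrier film under the tape only.

If an electrode lifts during a session, switch off before replacing it and check the skin, because reduced contact concentrates the current and can cause burns.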